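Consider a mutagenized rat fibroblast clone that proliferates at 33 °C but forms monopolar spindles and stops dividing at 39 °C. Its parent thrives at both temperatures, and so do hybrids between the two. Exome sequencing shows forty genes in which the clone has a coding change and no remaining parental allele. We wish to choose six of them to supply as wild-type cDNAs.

Let A(T) be a gene's activity at temperature T, and R(T) the activity required. The phenotype implies A(33) ≥ R(33) and A(39) < R(39). Either activity falls or the requirement rises. Selecting only unstable missense proteins assumes the former. Yet A = 0 satisfies both conditions whenever R(33) = 0 and R(39) > 0, so truncations must stay. Neither condition involves R(37), so dispensability at 37 °C cannot disqualify a gene. Both solutions do predict failure of the process the gene serves. Hence choose the six by their involvement in centrosome and spindle function.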